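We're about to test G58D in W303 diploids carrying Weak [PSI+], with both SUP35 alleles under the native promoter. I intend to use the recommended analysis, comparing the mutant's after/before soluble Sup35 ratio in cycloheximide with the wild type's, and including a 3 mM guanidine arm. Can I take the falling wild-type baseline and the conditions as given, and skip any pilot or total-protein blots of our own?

Keep the analysis, but run the pilot. The wild-type decline and its removal by G58D are established at a 1:1 ratio, from the tetO2 promoter, in 74-D694 diploids. You have changed both promoter and background, so you need your own baseline.

Give the wild type 1.7 hours of cycloheximide. At both ends, measure gel entry after 2% SDS at 53°C for soluble Sup35, and after 100°C for total. A soluble decline with a steady total tells you that a level mutant signal could be meaningful. If the total declines too, sort out degradation or sample loss first. If neither changes, comparing with wild type will be much like comparing with 1.

Then run the strains together and calculate R = soluble after / soluble before. Treat 3 mM guanidine as a starting dose taken from other Hsp104 assays, and check that it works in your cells, for example by prion curing during growth.

Claim indirect evidence of enhanced disassembly if the mutant's R exceeds your measured wild-type R and guanidine lowers it.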